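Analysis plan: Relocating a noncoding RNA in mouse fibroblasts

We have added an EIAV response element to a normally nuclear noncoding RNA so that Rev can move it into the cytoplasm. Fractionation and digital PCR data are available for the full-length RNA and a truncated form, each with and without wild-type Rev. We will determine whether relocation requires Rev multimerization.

The primary comparison will be wild type against L95D bearing a C-terminal SV40 nuclear localization signal, with the milder, normally localized E109K as support. Unmodified L95D is excluded because its localization defect would mimic dependence. As this application is untested, we will first verify nuclear entry and reduced self-association. Rescue is incomplete, so evidence of dependence will require a loss of cytoplasmic RNA clearly greater than that of a short Rev-dependent control. Each RNA form will receive a separate conclusion, because reliance on multimerization generally rises with length.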